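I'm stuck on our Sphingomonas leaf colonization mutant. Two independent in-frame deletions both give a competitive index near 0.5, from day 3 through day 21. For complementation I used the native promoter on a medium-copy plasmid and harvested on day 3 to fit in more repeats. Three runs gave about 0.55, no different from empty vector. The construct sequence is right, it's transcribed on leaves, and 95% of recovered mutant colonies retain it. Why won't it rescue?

You may be harvesting too early. Plasmid rescue in leaves can lag well behind the defect, even with the native promoter, though that's uncertain for Sphingomonas. Repeat alongside the empty-vector mutant on days 7, 14 and 21, making the last your primary endpoint. If rescue is still absent:

1. Extra copies may cost as much as the deletion. Compete wild type carrying the construct against wild type carrying empty vector. If it loses, complement in single copy.
2. Both deletions may remove a neighbor's promoter or a small RNA. Check flanking transcripts by RT-qPCR, and use a premature stop allele if they change.
3. The construct may lack the true start codon. Compare homologs and extend the insert if needed.
4. The mutants' shared parent or marker may carry the cost. Compete the identically marked parent against your reference, and match backgrounds if it loses.

If these are inconclusive, restore the native locus to test whether the deletion is responsible.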